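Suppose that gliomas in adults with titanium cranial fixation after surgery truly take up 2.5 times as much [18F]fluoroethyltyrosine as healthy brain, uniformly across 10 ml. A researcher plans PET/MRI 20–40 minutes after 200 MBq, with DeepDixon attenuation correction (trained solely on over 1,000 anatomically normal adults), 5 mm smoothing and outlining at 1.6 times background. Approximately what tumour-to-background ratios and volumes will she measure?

My first question is what a network trained on normal heads will do with titanium and a craniotomy. The metal leaves a local MR signal void, which might be rendered as air or bone, and a skull defect might be filled in. But titanium fixation is usually small and thin, with modest artefacts, and most of the head still looks familiar to the network.

How much error could that cause? At 511 keV, confusing 5 mm of bone with soft tissue changes attenuation by roughly 2–3% along the affected lines, and confusing it with air by roughly 7–8%. Only some lines through the tumour cross that patch, and any error shared with the background cancels in the ratio. I would expect a few percent at most in typical cases. Losing the tumour at a threshold of 1.6 would take a 36% underestimate, while a 3% error moves its outline by only about a third of a millimetre. A tumour directly beneath a large mesh or void could fare worse, which inspecting the attenuation map should reveal.

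Blurring matters more for the mean. A compact 10 ml tumour has a radius of about 13 mm, and scanner resolution combined with smoothing gives roughly 7 mm resolution. The centre therefore recovers fully while the rim is diluted. The threshold lies 40% of the way from background to tumour uptake, which pushes the outline slightly outwards and approximately offsets the shrinkage from blurring a curved surface.

As rough estimates, I expect a maximum tumour-to-background ratio of about 2.5, or slightly higher with noise, a mean ratio of about 2.1–2.2, and a volume of about 10–11 ml. These should be close to what CT-based correction would give, with the titanium making little difference for most patients.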